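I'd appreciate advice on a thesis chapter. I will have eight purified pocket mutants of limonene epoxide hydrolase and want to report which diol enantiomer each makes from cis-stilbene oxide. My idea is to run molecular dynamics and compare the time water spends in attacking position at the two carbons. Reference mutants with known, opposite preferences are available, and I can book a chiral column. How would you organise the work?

Book the column. Your proposed comparison, near-attack counting, does about as well as a coin toss for this reaction, and extending the runs leaves it that way.

Before trusting any simulated assignment, require your protocol to identify references of both preferences and outscore a constant majority guess. If it fails, DFT comparison of the competing transition states is an option, though thinly supported. Check it against those references too, use only the gap's sign, and confirm experimentally. With just eight mutants, measure every enantiomeric excess and report those values.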